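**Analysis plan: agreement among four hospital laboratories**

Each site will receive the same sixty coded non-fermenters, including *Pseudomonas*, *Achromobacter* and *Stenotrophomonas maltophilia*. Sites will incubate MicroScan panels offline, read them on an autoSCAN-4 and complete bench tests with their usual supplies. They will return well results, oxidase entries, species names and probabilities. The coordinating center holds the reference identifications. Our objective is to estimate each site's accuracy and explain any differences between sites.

The natural first response to a discrepancy would be to repeat the panel locally. However, that would reuse the site's oxidase product. Products can differ on *S. maltophilia* despite passing routine controls, and a positive entry alone can change the species reported. A purchasing difference could thus resemble poor performance.

Before distribution, each site's product will be compared with another manufacturer's on standard controls and at least ten confirmed *S. maltophilia* outside the coded set. Paired tests will share an overnight blood agar culture and follow their respective reading times. A product that reads these isolates negative and detects positive controls will be designated to resolve conflicts.

Sites whose products give unexpected positives will confirm every positive with the designated product while still blinded. Concordant positives will be retained. Otherwise, biotypes will be recomputed from the stored wells, and errors corrected at a probability of at least 85% will be attributed to oxidase.

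We will report products, lots and accuracy before and after recomputation, listing panel errors separately. Because this procedure is unvalidated, we will also report each site's disagreement rate.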